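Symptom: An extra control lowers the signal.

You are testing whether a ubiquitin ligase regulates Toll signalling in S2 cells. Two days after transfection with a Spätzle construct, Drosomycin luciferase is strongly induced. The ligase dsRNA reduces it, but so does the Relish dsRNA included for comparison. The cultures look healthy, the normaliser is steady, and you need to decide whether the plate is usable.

The usual response is to blame contamination or off-target silencing, but Relish dependence alone shows neither. This reporter needs both Relish and Dorsal in Spätzle-stimulated S2 cells, while the upstream Imd components tested are dispensable. Stop using Relish as a negative control and test upstream instead. MyD88 knockdown should abolish most induction, and Imd or Kenny knockdown should preserve it. Verify those Imd-side dsRNAs against an Attacin A reporter stimulated with heat-killed E. coli. Suspect unintended Imd stimulation if they also reduce the Spätzle response. Reports vary, so confirm this pattern in your stock.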